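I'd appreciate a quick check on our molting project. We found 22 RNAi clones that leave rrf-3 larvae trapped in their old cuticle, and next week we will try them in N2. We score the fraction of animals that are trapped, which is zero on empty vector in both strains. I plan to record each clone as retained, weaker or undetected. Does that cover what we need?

It does. Hits from RNAi-enhanced worms can occasionally reverse in wild type when the measurement can both rise and fall. Your controls sit at zero, so trapping can only appear or fail to appear.

Feed both strains side by side from the same stage, with empty vector and a known molting clone. Score coded plates across independent repeats, calculate trapped / total with confidence intervals, and assign your three categories. Expect lower penetrance in N2. An undetected phenotype may just reflect insufficient knockdown, so it does not exclude a role in molting.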